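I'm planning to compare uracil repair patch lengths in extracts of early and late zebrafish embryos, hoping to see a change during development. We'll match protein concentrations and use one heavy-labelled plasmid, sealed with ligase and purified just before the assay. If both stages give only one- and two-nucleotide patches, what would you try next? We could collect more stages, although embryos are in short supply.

Save the embryos for now. Both extracts would be receiving DNA in whatever structural state your assembly method leaves it. When that state favours one outcome, systems with different abilities can be funnelled into the same behaviour.

Sealing with ligase gives you relaxed plasmid. In Xenopus egg extract, this masks nearly all patches longer than two nucleotides, whereas they make up some two-thirds of products on negatively supercoiled plasmid. Winding probably affects the proteins that collect before the backbone is cut. I can't say whether zebrafish shares this response, and human cell extract shows it only modestly. If it does, you could dismiss a real developmental change.

I would next test topology with the two stages you already have. Split the exonuclease-cleaned DNA, give one half gyrase and ATP for about three hours at 37°C, and mock-treat the other. Phenol-extract and precipitate them, check supercoiling on a chloroquine gel, and run all four combinations together. If relaxation is concealing long patches, they should emerge with the supercoiled plasmid in at least one stage.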